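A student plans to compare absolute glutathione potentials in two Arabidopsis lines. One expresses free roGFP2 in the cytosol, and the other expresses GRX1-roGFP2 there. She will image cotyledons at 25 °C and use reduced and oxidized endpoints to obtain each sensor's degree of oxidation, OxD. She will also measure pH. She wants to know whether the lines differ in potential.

Question 1: Can she convert both sets of readings with −280 mV?

That value suits only the free sensor. Purified GRX1-roGFP2 titrates approximately 10 mV more negative. If it does so in cells, the fusion line would look 10 mV more oxidizing even with identical glutathione pools.

Question 2: What should she do instead?

She should titrate both proteins together for 2–3 hours in degassed DTT redox buffers at pH 7.0, fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)]. For cotyledons, she uses each construct's own midpoint E°′ and subtracts 59.16(pH − 7) mV.

Question 3: Why do the midpoints differ, and does the reason change her plan?

The cause is unsettled. Strain on the GFP barrel is an untested possibility. Incomplete equilibration or GRX1 relaying oxidation from residual oxygen could instead bias the titration, and then the fusion's value could add error. She should exclude oxygen, vary starting state, time and buffer strength, and fix any dependence. A stable gap beyond scatter argues against bias without proving strain. In that case, she uses separate midpoints and reports them with the pH.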